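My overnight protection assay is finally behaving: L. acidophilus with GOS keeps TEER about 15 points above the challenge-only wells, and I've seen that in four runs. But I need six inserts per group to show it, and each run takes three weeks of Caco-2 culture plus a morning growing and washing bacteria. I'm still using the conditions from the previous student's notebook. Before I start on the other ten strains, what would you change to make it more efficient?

I'd spend one run widening the effect before screening. Replication scales with the square of noise over effect, so going from 15 points to about 21 at the same scatter would take you from six inserts to three.

- Check the inherited inoculum. Bacteria multiply overnight, so protection with an oligosaccharide can peak near 10⁵ cfu/mL and fade above 10⁷. Your pairing may differ, so compare tenfold steps from 10³ to 10⁸ under challenge, with and without GOS. Choose by protection, since neither pH nor unchallenged TEER identifies the best dose.
- Titrate the challenge at half, one and two times the current dose, aiming for a 40 to 60% TEER loss. Read at several times, since the gap may peak before morning.
- Cut scatter by normalising each insert to its own baseline, balancing groups by starting TEER and reading on a 37°C warming plate.
- Seed weekly so that monolayers are always ready. Try day 14 alongside day 21, and switch if both TEER and protection match.
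- Freeze washed, counted, single-use bacterial aliquots at −80°C in 15% glycerol. Spin out the glycerol before use, and compare once against fresh culture.
- Check which strains grow on GOS in glucose-free broth, which costs no inserts, though growth doesn't guarantee protection.

Then screen in 24-well inserts, three per strain with GOS, keeping unchallenged, challenge-only and L. acidophilus controls on every plate. Ten strains fit on two plates. Repeat once, and save the full comparison with and without GOS for the best two or three.

If the effect won't widen, triplicates will still pick out strong performers for confirmation with six.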